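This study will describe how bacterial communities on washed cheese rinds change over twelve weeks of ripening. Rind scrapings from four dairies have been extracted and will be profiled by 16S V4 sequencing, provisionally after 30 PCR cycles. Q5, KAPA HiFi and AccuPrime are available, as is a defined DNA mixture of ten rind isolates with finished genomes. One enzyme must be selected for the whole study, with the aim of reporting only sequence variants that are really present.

The primary selection measure will be the percentage of chimeric reads. Advertised fidelity will not be used, because it does not predict how often unfinished products prime on another species' template. Denoising corrects most base errors, but many chimeras survive filtering and could be reported as extra rind organisms.

The defined mixture and representative extracts will be amplified with each enzyme at 22, 26 and 30 cycles and sequenced. Every possible two-parent chimera will be computed from the isolates' 16S sequences. A read from the mixture will count as chimeric if it has at least three fewer mismatches to one of these than to its best reference. The percentage will be 100 times chimeric reads divided by all reads.

Base error rates will be calculated from the remaining reads, before and after denoising. The fraction of known chimeras caught by the routine caller will also be reported.

We will adopt the enzyme that best combines few chimeras, low denoised error and usable yield, at the lowest sufficient cycle number. Its results will set our quality baseline, although rates in real rinds may differ.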